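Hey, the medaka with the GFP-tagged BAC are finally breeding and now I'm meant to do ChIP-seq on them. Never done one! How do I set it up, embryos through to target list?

Use anti-GFP ChIP, with stage-matched wild-type embryos processed identically to expose false peaks. Pilot it by qPCR before sequencing.

1. Check for nuclear GFP in the expected tissue and choose the stage with strong expression.
2. Collect two or three replicates, starting around 1,000 embryos each, more if they're early or few cells express. You can pool frozen, fixed batches.
3. Dechorionate with pronase and hatching enzyme, fix in 1% formaldehyde for 10 to 15 minutes, quench with 125 mM glycine, wash and freeze.
4. Isolate nuclei, sonicate to 200 to 500 bp and save 5% as input.
5. Incubate overnight at 4°C with 2 to 5 µg of ChIP-grade anti-GFP, capture on magnetic beads, wash, reverse crosslinks and purify.
6. Look for at least fivefold enrichment at a likely target over negative regions. If it's weak, add embryos or prefix with 2 mM DSG.
7. Sequence 30 million read pairs per sample, align with Bowtie2, remove duplicates and multimappers, and run MACS2 against input.
8. Set aside and report peaks in the genomic interval the BAC came from, since its extra copies map there and can create false peaks despite both controls. Restore individual peaks only with independent support, such as a strong motif at a distinct summit.
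9. Of the rest, keep reproducible peaks absent from wild type, and check for a central motif. Highly active promoters often appear nonspecifically.
10. Assign peaks to nearby genes, prioritizing those expressed in your tissue. These are candidates until perturbing the factor changes their expression.

Practice dechorionation and shearing on wild types while you stockpile transgenics.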